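Even ten microlitres of barium chloride solution, injected to injure a mouse muscle and rouse its stem cells, kills about half of those cells. Larger volumes kill more and delay division, so activation looks slow. What I take from this reading is that a tool can hurt the very population it is supposed to reveal.

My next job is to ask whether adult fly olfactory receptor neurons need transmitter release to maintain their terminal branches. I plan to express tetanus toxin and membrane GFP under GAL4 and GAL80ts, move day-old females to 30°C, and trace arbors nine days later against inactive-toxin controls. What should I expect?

I too would be dosing heavily the cells I measure. Harm accumulates under such treatment and gets counted as biology. My incubator setting corresponds to the injected volume, and my axons to the stem cells. I would probably see reduced or distorted arbors and credit release with maintaining them. Healthy controls wouldn't help, because inactive toxin neither silences nor injures.

Tetanus toxin itself damages these axons, more so with warmer induction. Young adults are also more vulnerable, which muscle could never have told me. So I'll keep the flies at 17°C until about eight days after eclosion, then give both genotypes four days at 27.5°C. Those are starting values from one neuron class. I'll check that projection neuron responses show a block, and score coded images for beading, fragmentation and loss. If damage appears, I'll go older, cooler or shorter before tracing anything.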